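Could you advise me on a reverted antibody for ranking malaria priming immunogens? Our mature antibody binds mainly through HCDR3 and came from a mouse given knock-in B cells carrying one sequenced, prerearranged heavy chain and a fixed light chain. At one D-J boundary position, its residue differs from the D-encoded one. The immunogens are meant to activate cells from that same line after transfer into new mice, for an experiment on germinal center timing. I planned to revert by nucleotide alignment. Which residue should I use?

Go ahead with the alignment. Junction choices become a problem when a construct represents vaccine recipients who each recombine their own heavy chains. In that case, you would search unexposed repertoires with a wildcard at the doubtful position and adopt the most frequent residue.

Your target cells, however, all start with the same known rearrangement, so your antibody's ancestor is also the precursor you need to activate. Align both chains to the knock-in sequences, restore whichever residue the knock-in encodes at that boundary, revert the other mutations, and run your ranking.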